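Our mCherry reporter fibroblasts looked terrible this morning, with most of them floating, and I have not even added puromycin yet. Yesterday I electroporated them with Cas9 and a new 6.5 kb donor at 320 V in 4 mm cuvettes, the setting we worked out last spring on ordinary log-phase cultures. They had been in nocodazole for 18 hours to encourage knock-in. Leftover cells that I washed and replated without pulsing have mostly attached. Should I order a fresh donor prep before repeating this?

Your 320 V was chosen on cycling cells, but yesterday's cells were arrested. Prolonged nocodazole can make a normally safe pulse lethal, and the recovery of your unpulsed leftovers fits that explanation. Clean, concentrated DNA helps, but a new prep alone is unlikely to rescue this.

Shorten the arrest to 15 hours at 0.7 µg/ml, since 18 hours costs additional survival. Then split one harvest among 240 V, 270 V, 320 V and no pulse, seeding equally. A day later, express each live count as a fraction of the unpulsed count, and select the voltage with the largest number of viable transfected cells. I would expect about 270 V to suit.

You could also drop the arrest, which buys little editing. Return to 320 V with cycling cells and put nocodazole straight into the cuvette at 70 µg/ml. Plate in plain growth medium and exchange it after 15–18 hours. Apparent knock-in can rise a few times over, although not every lab sees this, so run a matched solvent control and verify both junctions by PCR and sequencing.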